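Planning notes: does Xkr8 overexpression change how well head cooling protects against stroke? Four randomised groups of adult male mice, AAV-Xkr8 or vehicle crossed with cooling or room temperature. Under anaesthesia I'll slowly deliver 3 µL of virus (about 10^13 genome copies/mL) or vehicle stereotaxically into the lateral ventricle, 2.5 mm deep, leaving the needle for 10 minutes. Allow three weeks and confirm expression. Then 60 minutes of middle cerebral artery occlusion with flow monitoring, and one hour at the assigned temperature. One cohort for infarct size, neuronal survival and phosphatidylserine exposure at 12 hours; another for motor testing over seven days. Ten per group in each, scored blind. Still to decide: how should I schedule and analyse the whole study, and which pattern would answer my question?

Because you're measuring brain injury, it's worth asking whether the injection adds some of its own. The needle track is small beside a middle cerebral artery infarct, has three weeks to settle, and is present in all four groups. Vehicle doesn't match the capsid or vector genome, but about 3 × 10^10 copies is an ordinary dose. To mimic your result, residual inflammation would have to change the response to cooling substantially, which is unlikely. A control AAV would tighten the attribution to Xkr8 in a follow-up.

Precision is the more practical limit. With ten per group, you have roughly 80% power for an interaction of 1.8 within-group standard deviations. You could detect the loss of a large cooling benefit but might miss a partial change.

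I'd run staggered blocks containing all four groups, with each stroke 21 days after injection and at a similar time of day. Confirm expression in the territory at risk using extra mice, and collect baseline motor scores before occlusion. Start the temperature hour at reperfusion, match anaesthesia time, and record head and core temperatures. Collect the tissue cohort at 12 hours and test the other on days 1, 3 and 7. Fix flow-based exclusions beforehand and report deaths by group.

Make oedema-corrected infarct volume your primary outcome, and fit virus, temperature and their interaction, with block included. Analyse neuronal survival and phosphatidylserine exposure likewise, and use a repeated-measures mixed model for motor scores. Your answer is the cooling benefit in Xkr8 mice minus the benefit in vehicle mice, with its confidence interval. A smaller benefit means Xkr8 blunts protection, and a larger one means it enhances it. Equal benefits with a narrow interval mean little modification, even if Xkr8 shifts injury at both temperatures. A matching motor pattern would show that the effect lasts beyond the early lesion.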